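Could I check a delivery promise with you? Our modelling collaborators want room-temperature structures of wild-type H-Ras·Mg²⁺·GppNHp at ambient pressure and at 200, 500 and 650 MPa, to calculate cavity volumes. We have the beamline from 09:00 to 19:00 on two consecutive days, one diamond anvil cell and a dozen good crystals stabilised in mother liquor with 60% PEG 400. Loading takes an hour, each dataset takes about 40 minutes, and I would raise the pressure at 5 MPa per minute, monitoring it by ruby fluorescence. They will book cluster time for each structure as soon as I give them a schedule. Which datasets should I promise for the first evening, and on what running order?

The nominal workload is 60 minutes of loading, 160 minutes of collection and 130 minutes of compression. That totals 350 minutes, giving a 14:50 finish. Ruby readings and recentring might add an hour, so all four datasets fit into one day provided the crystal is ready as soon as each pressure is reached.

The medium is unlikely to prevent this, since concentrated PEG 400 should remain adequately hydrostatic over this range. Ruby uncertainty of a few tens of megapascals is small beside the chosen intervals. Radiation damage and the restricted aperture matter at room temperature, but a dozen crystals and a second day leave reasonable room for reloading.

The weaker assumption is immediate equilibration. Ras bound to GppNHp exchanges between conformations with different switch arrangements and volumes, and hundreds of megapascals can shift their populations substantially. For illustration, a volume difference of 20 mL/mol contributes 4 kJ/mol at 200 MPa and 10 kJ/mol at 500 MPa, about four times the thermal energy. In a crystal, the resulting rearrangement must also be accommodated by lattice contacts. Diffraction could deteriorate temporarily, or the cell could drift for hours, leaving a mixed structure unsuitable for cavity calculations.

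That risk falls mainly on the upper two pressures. The energy estimate does not establish where the lattice changes, or that any deterioration would really be temporary. It therefore cannot justify compressing first and counting on recovery. The crystal's history before the transition could matter as much as the time allowed afterwards.

Here the guidance is empirical and could not have been calculated. Ras crystals generally lose diffraction when driven continuously past about 300 MPa, but an overnight rest around 200 MPa tends to let them reach your upper pressures in good order. Slow cooperative rearrangement is a proposed explanation. The evidence is thin on alternatives, so neither a gentler ramp nor a wait at the target is a dependable substitute. Resting low still leaves only 90 minutes of compression and 80 of collection for the second day.

Promise ambient and 200 MPa for the first evening, collected by about 10:40 and noon. Hold near 200 MPa overnight, then climb to collect 500 followed by 650 MPa. Loss of order remains a risk, so take a test frame at 500 MPa and have cluster time for those two booked only after collection.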